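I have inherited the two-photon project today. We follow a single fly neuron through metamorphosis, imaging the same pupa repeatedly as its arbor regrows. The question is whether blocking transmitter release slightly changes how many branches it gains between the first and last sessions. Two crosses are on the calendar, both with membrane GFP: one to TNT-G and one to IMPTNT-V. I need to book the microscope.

What will tell me how much this cell normally grows? Each pupa has its own starting image, but that cannot show what would have happened without the transgene. Nor can I assume IMPTNT-V shows it. That construct can nudge branching and may keep some activity. If both constructs speed growth, the curves could match and I would wrongly conclude that nothing happened.

So I need a third cross, with the same driver, GFP and background but neither construct. To fit it in, I will image fewer regions.

Keeping dendrites and terminals apart, I will calculate each pupa's branch gain, then average it for reporter-only (R), inactivated (I) and active (T) animals. I want confidence intervals on T − R, I − R and T − I. The planned comparison, T − I, is just the total change minus the control's shift, so it runs low whenever I sits between R and T.

The warning rests on one cell type, and mine may differ. I will call the control neutral only if the I − R interval rules out a meaningful shift.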